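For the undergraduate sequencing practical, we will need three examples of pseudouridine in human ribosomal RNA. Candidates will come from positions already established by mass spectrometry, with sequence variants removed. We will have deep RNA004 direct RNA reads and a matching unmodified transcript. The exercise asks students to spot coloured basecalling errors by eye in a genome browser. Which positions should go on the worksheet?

Filtering on U-to-C errors can lose real sites in an RNA004 survey, as some barely miscall. That varies between labs, so surveys should check mismatch and Dorado calls at known sites. This exercise needs only visible errors, so select by mismatch.

1. Calculate each candidate's C fraction in both samples, because the control reveals ordinary basecalling errors.
2. Rank candidates by their excess over the control, since large differences are easiest to see.
3. Put the top three on the worksheet, as omitting quieter sites costs the exercise nothing.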